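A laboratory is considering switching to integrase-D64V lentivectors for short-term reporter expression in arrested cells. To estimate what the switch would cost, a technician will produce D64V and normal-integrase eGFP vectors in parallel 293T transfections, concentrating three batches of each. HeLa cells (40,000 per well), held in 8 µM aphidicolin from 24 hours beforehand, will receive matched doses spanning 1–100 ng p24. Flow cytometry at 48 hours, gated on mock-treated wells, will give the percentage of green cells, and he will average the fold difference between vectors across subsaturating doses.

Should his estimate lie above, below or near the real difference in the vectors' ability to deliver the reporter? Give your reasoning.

The doses are matched by p24, which measures capsid protein and says nothing directly about how many particles are functional. That would distort the comparison if the two preparations differed in quality for reasons unrelated to the mutation. Here they are made in parallel and concentrated alike, and three batches of each will reveal and help average out chance variation. D64V disables the catalytic site of integrase while leaving assembly, entry and reverse transcription essentially intact, so equal p24 should mean similar numbers of particles. If fewer mutant particles go on to give detectable expression, that is the very cost the laboratory wants to measure. Matching by functional titre would conceal it.

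The rest of the design suits the question. Aphidicolin keeps the cells from dividing, so unintegrated DNA is not diluted, and lentivectors can enter the nuclei of arrested cells. Forty-eight hours allows reverse transcription and eGFP accumulation for both vectors. Using only subsaturating doses keeps the percentage of green cells roughly proportional to effective dose, so the stronger vector's advantage is not compressed by a ceiling. Episomes often express less strongly than integrated copies, and any resulting loss of green cells is a real part of the mutant's performance.

His estimate should lie near the real difference in reporter delivery per unit of p24 in arrested HeLa cells at 48 hours.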